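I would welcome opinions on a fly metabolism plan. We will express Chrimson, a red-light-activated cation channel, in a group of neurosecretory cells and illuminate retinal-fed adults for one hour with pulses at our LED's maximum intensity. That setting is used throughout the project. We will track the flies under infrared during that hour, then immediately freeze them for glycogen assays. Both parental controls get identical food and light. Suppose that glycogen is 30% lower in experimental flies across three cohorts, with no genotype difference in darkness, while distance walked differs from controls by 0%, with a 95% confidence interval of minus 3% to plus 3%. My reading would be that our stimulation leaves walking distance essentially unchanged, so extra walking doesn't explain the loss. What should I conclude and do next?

Could a walking difference hidden inside that interval burn so much glycogen? I take a fly to hold roughly 10 to 20 µg, so the deficit is around 3 to 6 µg. At a few microlitres of oxygen per hour, its whole metabolism consumes something like 4 µg of carbohydrate in that time. Even if walking accounted for all of that, 3% more would cost about 0.1 µg. The gap is at least thirtyfold, which leaves plenty of room for my rough figures to be wrong.

Maximum intensity makes me wonder about heating and visual arousal. Both parental controls receive the same light and retinal, however, so neither effect alone explains a genotype difference. The light might push everyone's walking to a ceiling, but the experimental flies would still have walked no farther. A lower starting store is answered by the dark comparison, and a burst of walking after the light goes off is excluded by immediate freezing.

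An hour of strong Chrimson drive could also exhaust peptide stores or put the cells into depolarisation block, so that they secrete early and then fall quiet. That risk would matter if the claim were that sustained firing of these cells has no effect on locomotion. But the reading concerns this stimulation, at the setting used throughout the project, and walking and glycogen were measured over the same hour in the same flies. Whatever the cells did, the glycogen fell without extra distance. Even an early sprint followed by rest is counted in the total. An intensity series would therefore not change this inference.

I am confident that the proposed reading holds. The protocol lowers glycogen by about 30% while leaving distance within about 3% of controls, and extra walking does not explain the loss. I would report that, keep the setting, and move on to where the carbon goes. Since the deficit rivals an hour's entire fuel budget, some may have been mobilised without being burned, which makes trehalose and glucose under the same protocol the natural next measurement.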